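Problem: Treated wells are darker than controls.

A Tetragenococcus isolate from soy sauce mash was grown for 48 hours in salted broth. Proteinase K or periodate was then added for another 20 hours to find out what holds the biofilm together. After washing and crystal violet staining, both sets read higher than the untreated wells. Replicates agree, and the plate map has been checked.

Likely cause: The increase may be real. Both reagents can raise staining, possibly by leaving a looser layer that remains attached and binds more dye. Darker wells alone establish neither growth nor a lack of protein or sugar.

Remedy: Repeat with DNase I included. DNA can support even a two-day-old lactic acid bacterial biofilm, and salty spent broth need not stop the enzyme. Evidence across strains is thin, so test yours.

Match each control to the full reagent buffer, especially any SDS, which can bind the dye. Include cell-free blanks. Stain some wells at dosing to detect continued accumulation, and photograph all wells before dissolving the stain.

Divide the blank-corrected treated absorbance by the blank-corrected buffer control, and test in both directions. A ratio below one implicates the target in keeping or building biomass. Near one, verify reagent activity in that broth. Above one, count attached cells. Equal or lower counts suggest altered dye binding, whereas higher counts suggest growth or improved retention through the washes.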